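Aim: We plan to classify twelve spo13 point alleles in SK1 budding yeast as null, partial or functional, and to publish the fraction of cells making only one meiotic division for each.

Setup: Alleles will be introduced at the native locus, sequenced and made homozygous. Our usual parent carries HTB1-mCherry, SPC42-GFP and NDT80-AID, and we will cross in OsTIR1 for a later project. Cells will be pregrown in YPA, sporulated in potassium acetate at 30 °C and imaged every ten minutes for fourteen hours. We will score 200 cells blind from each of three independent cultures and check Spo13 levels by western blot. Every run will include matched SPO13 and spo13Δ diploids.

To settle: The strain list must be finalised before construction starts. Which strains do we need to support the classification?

Our readout is the number of meiotic divisions, so anything in the parent that changes the ability to complete two divisions can affect the classification. Ndt80 drives expression of the cyclins and polo kinase needed for those divisions, and Spo13 works closely with polo kinase. That makes NDT80-AID more than a passive marker here.

We will not be adding auxin, but OsTIR1 can promote some degradation of AID-tagged proteins without it, and the tag itself may alter activity. A modest fall in Ndt80 could delay division, stop some cells after one, or change how strongly a weak spo13 allele shows its defect. Our matched SPO13 and spo13Δ controls would reveal a gross problem. However, both could look normal while the partial alleles shift, because those are the strains most likely to sit near a threshold. We cannot say that this will happen, but it is a credible risk when we intend to publish the fractions as properties of the alleles.

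The rest of the design gives us less to worry about. Sequenced, homozygous alleles at the native locus avoid copy-number effects and masking by a wild-type copy, and the westerns will help identify unstable proteins. Fourteen hours at ten-minute intervals should capture both divisions in SK1. The histone and spindle pole tags could have mild effects, but we need them for scoring, and the SPO13 control should expose appreciable harm from them or from illumination. The degron, by comparison, contributes nothing to this measurement and is easiest to remove before construction.

We should therefore build fourteen diploids, comprising the twelve homozygous point mutants, SPO13 and spo13Δ, all carrying HTB1-mCherry and SPC42-GFP with untagged NDT80 and no OsTIR1. We can restore NDT80 once in the parental haploids and derive everything from those. We can be reasonably confident that this set will support the classification, and the degron and OsTIR1 can be crossed into whichever alleles the later project needs.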